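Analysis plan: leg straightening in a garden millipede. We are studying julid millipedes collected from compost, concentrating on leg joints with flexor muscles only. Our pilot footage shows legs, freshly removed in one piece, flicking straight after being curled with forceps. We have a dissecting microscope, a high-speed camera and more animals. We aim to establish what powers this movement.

The primary comparison will be extension time before and after removing the coxa. A constricted coxa can keep hemolymph inside a severed leg, so curling may itself supply the straightening pressure. The pilot footage therefore cannot establish elasticity.

Animals will be freshly killed with ethyl acetate vapor and kept in buffered saline. We will examine the coxal opening and film matched bends in this order:

1. Attached legs will be tested with and without added trunk pressure.
2. Detached whole legs will be bent repeatedly, logging order to reveal leakage.
3. The coxa will be removed.
4. One joint will be isolated between open, half-length segments.
5. If it still extends, its ventral membrane will be severed, preserving the dorsal hinge.

Abrupt slowing at stage 3, with no extension at stage 4, will be reported as probably mainly local hydraulics. Fast extension at stage 4 that disappears at stage 5 will indicate a membrane spring.

These criteria have limited support, and dissection causes damage. Confirming or apportioning the mechanisms will require torque measurements across angles at controlled pressures.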